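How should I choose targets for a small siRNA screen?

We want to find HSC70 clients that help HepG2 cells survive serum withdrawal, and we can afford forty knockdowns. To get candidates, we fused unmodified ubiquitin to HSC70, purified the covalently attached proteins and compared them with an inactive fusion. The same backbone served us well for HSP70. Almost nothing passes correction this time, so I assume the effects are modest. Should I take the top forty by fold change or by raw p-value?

Hold the siRNA order and rebuild your bait with K48R ubiquitin. Either ranking would probably give you forty proteins drawn largely from noise.

HSC70 can yield on the order of a thousand partners with K48R and next to none with unmodified ubiquitin. Your earlier success offers little reassurance, because HSP70 can tolerate either form. Lysine 48 probably starts a degradation chain that removes HSC70 together with whatever it has trapped. Arginine cannot accept that chain. Address this before trying new linkers or depleting endogenous HSC70.

To reach a defensible shortlist, work in this order.

1. Introduce K48R into HSC70 and any bait you will compare it with.
2. Derive a ΔGG control by deleting ubiquitin's last two glycines, and make a ubiquitin-only control as well.
3. Check that a conjugate ladder appears with the active fusion and is absent with ΔGG.
4. Run around twelve denaturing purifications of the active fusion and twelve of ΔGG.
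5. Divide intensities by recovered bait and replace missing values using the lowest 5% of intensities. Enrichment is the active mean over the ΔGG mean. Derive p-values from 1,000 random relabelings and accept a 5% false discovery rate.
6. Strike out ubiquitin-only hits, and make sure familiar partners such as HIP, HOP and HSP90 are present.
7. Repeat independently. Expect only about half of a list to hold up throughout.
8. Run the substrate-binding mutant V438F, also with K48R. Likely clients drop out, whereas major co-chaperones stay.

Choose your forty from the reproducible proteins that are lost with V438F.

This behavior has not been established across cell types, and the degradation itself has not been measured. For a look in HepG2, compare wild-type and K48R ladders with and without a short proteasome block, treating that untested assay as suggestive only.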